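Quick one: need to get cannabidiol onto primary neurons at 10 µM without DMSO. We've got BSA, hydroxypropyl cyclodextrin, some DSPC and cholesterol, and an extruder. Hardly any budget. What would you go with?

I'd use the hydroxypropyl cyclodextrin, assuming it's the beta form. It's cheap, needs no extrusion and releases CBD more readily than DSPC liposomes would.

1. Dissolve 1 g of cyclodextrin in water or PBS to make 10 mL, roughly 70 mM.
2. Add 3.1 mg of CBD in a glass vial, aiming for 1 mM.
3. Stir for 24 to 48 hours at room temperature, wrapped in foil.
4. Pass through a 0.22 µm low-binding filter, discarding the first few drops.
5. Check the concentration by HPLC, or by absorbance near 275 nm against CBD standards, with everything in 50% ethanol and matched for cyclodextrin. Freeze in aliquots.
6. Dilute about 1:100 into warm conditioned medium.

Cells will see about 0.7 mM cyclodextrin. This is usually tolerated, but it can extract cholesterol and alter synaptic activity, so run a matched vehicle control. Check viability with the drug too, since 10 µM CBD can itself harm neurons in low-protein medium.

If the vehicle affects your readout, or exposures last several days, switch to BSA, ideally fatty acid free. Stir 20 mM CBD in ethanol 1:100 into warm 5% BSA, then dilute 1:20 into medium. That gives 10 µM with 0.05% ethanol, although albumin binding lowers the free concentration. Either way, make dilutions in glass, because CBD sticks to plastic.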